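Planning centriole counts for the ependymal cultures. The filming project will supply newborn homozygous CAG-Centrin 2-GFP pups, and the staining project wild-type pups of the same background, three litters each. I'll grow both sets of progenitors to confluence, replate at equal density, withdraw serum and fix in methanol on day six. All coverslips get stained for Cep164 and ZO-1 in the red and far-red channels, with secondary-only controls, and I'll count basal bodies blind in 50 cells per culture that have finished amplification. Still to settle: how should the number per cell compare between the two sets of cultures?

Cep164 sits on the distal appendages of mature centrioles, so each basal body in a cell that has finished amplification gives one small ring or spot. ZO-1 outlines the apical junctions and assigns those spots to a cell. Both sets will be counted from the same antibody signal, and whatever GFP fluorescence survives methanol will be in the green channel, away from the two being scored.

The number of basal bodies is set by the multiciliation programme, which drives procentriole formation on deuterosomes and parental centrioles. Centrin 2-GFP is incorporated into the distal lumen of those centrioles as they form. Could two copies of a strongly expressed transgene change the count? Centrin would have to limit how many centrioles are initiated, or the fusion would have to interfere appreciably with their maturation. Centrin isn't the component that sets that number, and much of it is normally in a cytoplasmic pool already. A substantial defect in basal body production would also sit poorly with a reporter line that can be maintained as homozygotes. With background, plating density and fixation day matched, I have no good reason to expect a shift.

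The number per cell should therefore be about the same in the two sets. As a rough estimate, I expect averages of around 40 to 60, with individual cells ranging from a few tens to 100 or so, and larger apical surfaces tending to carry more. The fraction of cells that have finished by day six may vary between cultures, but counting only finished cells largely removes that from the comparison.

I'll keep the green channel hidden during scoring so that the blinding holds, average the 50 cells from each culture, and compare three litter means against three. Those means should intermingle, with any gap between the sets comparable to ordinary variation between litters.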